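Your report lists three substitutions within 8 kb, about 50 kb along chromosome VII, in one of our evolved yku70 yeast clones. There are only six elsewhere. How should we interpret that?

If the calls hold up, the three probably arose in a single event. With nine substitutions scattered randomly over 12 Mb, the chance of any three falling within 8 kb is about one in ten thousand. Such clusters usually reflect damage to a long stretch of single-stranded DNA, but I wouldn't assume that yours came from telomere resection.

These are the explanations I'd consider:

- Repair of an internal break or damaged fork is a good candidate, since resection and break-induced replication can both expose many kilobases of single strand.

- Resection from the left telomere is also plausible. The single-stranded DNA in yku70 cells lies mostly within several kilobases of the end, even at 37°C, but bulk assays miss rare, long tracts. With partly defective Cdc13, these can extend past 50 kb despite normal growth. Whether Ku loss does the same is uncertain. High temperature or a growth crisis would make it more credible, but healthy growth doesn't exclude it.

- Mismapped reads or gene conversion from a related sequence can mimic a cluster, particularly if the region is duplicated.

First inspect the reads in the clone and its ancestor, looking for unique mapping, normal depth and support on both strands. Search the altered sequence against the genome, since a paralog carrying all three changes would point to mismapping or conversion. Then confirm each by Sanger sequencing, including any frozen intermediates. Appearing together supports one event, while stepwise appearance argues against it.

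Next, look at the bases changed. All three at C, or all at G, on the reference strand would suggest damage to one strand, although three mutations are thin evidence. Resection from the left telomere exposes the bottom strand, so damaged pyrimidines would appear as changes at reference G or A. A copy number step or rearrangement nearby, or loss of heterozygosity out to the telomere in a diploid, would favor break repair.

For now, report nine substitutions representing probably seven events, with the mechanism unresolved. To implicate Ku loss or telomeres, you would need clusters recurring near chromosome ends (within roughly 75 kb) in independent yku70 lines more often than in matched wild type.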